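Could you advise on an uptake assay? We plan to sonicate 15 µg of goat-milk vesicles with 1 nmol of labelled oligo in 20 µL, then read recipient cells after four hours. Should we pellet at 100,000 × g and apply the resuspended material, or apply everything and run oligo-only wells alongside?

Your first route measures only what a collection step catches, and such steps can miss the very thing you're after. Marine surveys undercount the smallest microbes because many pass through the collecting filter. Likewise, vesicles missing from your pellet would be read as failed delivery.

With similar amounts of cell-derived vesicles, a lone ultracentrifugation can abolish nearly all their oligo signal, probably through low recovery. Milk vesicles may suffer too, and comparing their fluorescence on capture beads before and after spinning should tell you.

Until then, choose the second route. Add the full mixture in a final 250 µL, match the controls to the total input, 4 µM, and subtract their fluorescence.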